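An analyst measuring fluorine as gallium fluoride would naturally expect a hotter furnace to free more of it from calcium salts. Beyond the temperature needed to form the molecule, however, readings fall, probably because calcium vaporises and competes for fluorine. The setting that supplies a starting material can also supply something that spoils its conversion.

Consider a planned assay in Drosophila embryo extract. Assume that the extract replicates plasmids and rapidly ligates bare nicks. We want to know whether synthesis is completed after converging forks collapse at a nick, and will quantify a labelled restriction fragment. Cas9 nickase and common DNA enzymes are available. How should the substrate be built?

Multiplying Cas9 targets would amount to turning up the furnace. It should supply more broken forks, but also more protein that could hinder their conversion, making repair seem absent. In Xenopus extract, one target permits completion and five in tandem suppress it, probably by obstruction. In fly extract that remains a suspicion, which comparing the two would test.

Here, though, the useful effect can be separated from its source. Alternate five same-strand Nb.BsmI sites with six tet operators, repeating every 23 bp. Nick, and remove the enzyme by gel purification. Prebind Tet repressor for an hour and add it to the extract to inhibit ligation. Confirm collapse at early times, and compare synthesis with a repressor-free reaction.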